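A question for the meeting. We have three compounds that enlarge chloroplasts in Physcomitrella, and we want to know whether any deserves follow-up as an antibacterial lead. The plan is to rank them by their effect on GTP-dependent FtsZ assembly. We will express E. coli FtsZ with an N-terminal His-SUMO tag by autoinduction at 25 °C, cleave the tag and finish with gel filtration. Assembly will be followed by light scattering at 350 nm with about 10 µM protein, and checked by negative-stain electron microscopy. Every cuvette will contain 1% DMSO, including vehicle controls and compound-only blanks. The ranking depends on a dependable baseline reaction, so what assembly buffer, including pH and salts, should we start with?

Cleaving SUMO should leave E. coli FtsZ with a native N terminus, so I see no need to compensate for a tag. Ten micromolar is comfortably above the usual assembly threshold, gel filtration should remove imidazole and excess salt, and matched 1% DMSO should be tolerable.

Scattering at 350 nm responds to the mass and shape of anything suspended in the beam. Single FtsZ filaments scatter weakly, whereas bundles, denatured protein and precipitated compound scatter strongly. The buffer giving the biggest signal could therefore make me rank effects on bundling. That argues against calcium, crowding agents and concentrated glutamate.

I still need enough signal to see inhibition. Mildly acidic pH and several millimolar magnesium favour assembly with some lateral association, while potassium supports normal GTP turnover. A pH near 7.5 with more salt would resemble cytoplasm better, but I would expect a weaker baseline, which matters when separating only three compounds.

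A compound absorbing at 350 nm could mimic inhibition, and one forming particles could conceal it. The compound-only blanks can reveal both if also read for absorbance, and the planned microscopy should distinguish filaments from aggregates. Neither problem calls for an unusual buffer. GTP will eventually run down, but 1 mM should sustain an early plateau for several minutes.

Moss chloroplast division also depends on peptidoglycan synthesis, so a compound inactive here could still be antibacterial. That limits what a negative means without changing how I would assemble the protein.

I would start with 50 mM MES-KOH at pH 6.5, 50 mM KCl and 5 mM MgCl₂ at 30 °C, adding 1 mM GTP once the trace is steady and ranking on the early plateau. I am fairly confident this conventional buffer will serve. My one check before ranking would be to substitute GDP, with vehicle and with each compound, since a rise under those conditions would not represent GTP-dependent assembly.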